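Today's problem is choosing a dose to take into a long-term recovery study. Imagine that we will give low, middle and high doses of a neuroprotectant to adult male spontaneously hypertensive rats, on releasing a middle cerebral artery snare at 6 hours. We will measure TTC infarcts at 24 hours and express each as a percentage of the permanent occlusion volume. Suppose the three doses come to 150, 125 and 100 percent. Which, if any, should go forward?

You may want to say none, since the best dose only breaks even. But where would a dose of zero sit? In these rats, release at 6 hours gives about 150 percent of the permanent volume by itself. You would never guess that from release at 2 to 4 hours, which lands near 100. If that holds here, the low dose does nothing and the high dose cuts the infarct by a third.

I say "if" because labs get different results, so you have to measure your own zero. Randomize some rats to vehicle with 6-hour release and some to permanent occlusion with a sham release, first as a pilot and then alongside the doses.

How many? Take sixteen times the square of SD over difference, and add one. That is your number per group before exclusions, for 80 percent power at two-sided 5 percent. Begin with an SD of 40 to 45 cubic millimeters and a released mean of 1.5 times your permanent volume, then update both. Detecting a drug effect of 40 with an SD of 40 takes seventeen.

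At the bench, give everyone the same anesthesia and feeding. Check glucose before release, because it climbs when fasted rats eat between surgeries, and look to see that the vessel refills. Take every brain 24 hours after occlusion started.

Then measure blind. For each slice, take the opposite hemisphere's area minus the surviving area on the stroke side, multiply by thickness, and sum. Don't count on that correction to remove the overshoot. Record swelling separately, as the opposite hemisphere divided by the stroke hemisphere.

Now compare your two controls. If reflow was confirmed and there is no excess, stop planning for it. If there is one, you need an endpoint at 7 days or later before saying that more tissue was lost.

Finally, divide each dose's mean by the released vehicle mean, and advance the dose that shows a convincing reduction on that scale.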